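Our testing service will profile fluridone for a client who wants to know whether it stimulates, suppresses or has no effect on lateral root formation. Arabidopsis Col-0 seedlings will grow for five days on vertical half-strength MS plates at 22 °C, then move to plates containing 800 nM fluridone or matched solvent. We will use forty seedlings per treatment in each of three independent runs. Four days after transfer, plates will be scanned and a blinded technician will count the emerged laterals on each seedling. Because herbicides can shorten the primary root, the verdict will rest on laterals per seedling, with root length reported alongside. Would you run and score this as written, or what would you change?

Much of this design is sound. Matched solvent, blinding and three independent runs cover the usual sources of bias, and forty seedlings per treatment is ample. Counting per seedling is also sensible, because dividing by a shortened primary root can make unchanged branching look like stimulation. Fluridone blocks carotenoid synthesis, so new leaves will probably bleach and abscisic acid may fall. Those effects bear on why branching changes, but the client has only asked whether it does.

The harder question is whether the roots you count were actually formed during treatment. A lateral begins as a site specified near the root tip, develops into a small primordium inside the parent, and emerges several days later. A five-day-old seedling already carries a series of these sites and primordia. Four days after transfer, most visible laterals will therefore stand on root that grew before exposure, while much of the root grown on fluridone will be too young to show any.

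This matters because fluridone could reduce new initiation while existing primordia emerge normally, giving an apparent absence of effect. If it hastened their emergence, you might even report stimulation. Replication would reproduce that misleading count, and total root length would not reveal it. Fortunately, roots lengthen only near the tip, so a mark made at transfer permanently separates old tissue from new. The new portion then just needs time to branch.

I would make one scoring change: mark each root tip at transfer, leaving room for growth, and count laterals above and below the mark after eight days. Base the verdict on laterals per seedling below it, reporting the upper count and new root length alongside. I am fairly sure the original count would mainly reflect pre-existing sites, though a wrong verdict is only a risk.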